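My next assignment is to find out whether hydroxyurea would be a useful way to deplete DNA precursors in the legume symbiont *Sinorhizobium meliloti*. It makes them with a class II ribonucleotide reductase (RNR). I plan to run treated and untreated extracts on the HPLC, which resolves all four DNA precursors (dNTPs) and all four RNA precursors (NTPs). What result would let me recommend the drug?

Shrinking peaks won't be enough. *Sulfolobus solfataricus* also has a class II enzyme, and there hydroxyurea cuts viability and raw nucleotide yields while dATP, dGTP and dTTP double or triple in proportion to NTPs. That response isn't established for my bacterium, but if it carries over, I could mistake dying cultures for starved ones. Reports conflict between labs, and which dNTPs go up varies, so I need my own full profile.

I'll use the gentlest dose that slows replication and count cells that keep out a dye for damaged membranes. If summed NTPs track that count, they become my denominator. If they don't, the intact count does. This also stops me from calling a low ratio a shortage when NTPs have simply increased.

My benchmate asks, "What's behind the *Sulfolobus* effect, and would a different cause change your plan?"

Continued synthesis with reduced consumption, plus leakage from dead cells, is the best guess. Falling NTPs within intact cells is another possibility. My count guards against either, so the plan stands. I'll pursue hydroxyurea, starting with a direct RNR assay, only if a dNTP falls substantially per intact cell.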